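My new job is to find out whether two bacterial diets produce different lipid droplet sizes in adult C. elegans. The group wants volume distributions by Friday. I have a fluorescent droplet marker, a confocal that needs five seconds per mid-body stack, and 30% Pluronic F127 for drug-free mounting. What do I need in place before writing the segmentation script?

Volumes depend on aligned slices, and adults crawl through set F127, covering roughly 100 µm during one of my stacks. Even 40 µm spacers would leave about 25 µm. I need the gel plus 30 µm beads, with the coverslip pressed down onto them. That leaves 1–2 µm at mid-body and tail, though the nose stays mobile. Since labs get differing results, I'll briefly film compressed and uncompressed worms and compare movement per stack with my smallest droplets. Both diets will go into short sessions at the 30 µm gap.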